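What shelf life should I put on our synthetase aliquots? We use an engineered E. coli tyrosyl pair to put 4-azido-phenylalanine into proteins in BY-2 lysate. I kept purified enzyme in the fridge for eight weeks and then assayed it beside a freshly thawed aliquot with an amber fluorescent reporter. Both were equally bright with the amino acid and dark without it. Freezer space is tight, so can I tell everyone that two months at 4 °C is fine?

Not yet, because fully spoiled enzyme might look just as good. BY-2 lysate can produce azide-dependent reporter by itself, probably because plant synthetases charge your suppressor tRNA. Assay both aliquots beside a reaction containing everything except enzyme, and subtract that reading from each. Compare storage conditions only if the thawed aliquot reproducibly beats this baseline, and use a dose where signal still rises with enzyme. If all three are nearly as bright as an amber-free reporter, cut the azide or tRNA and titrate from zero enzyme. Until then, equal brightness establishes no shelf life.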